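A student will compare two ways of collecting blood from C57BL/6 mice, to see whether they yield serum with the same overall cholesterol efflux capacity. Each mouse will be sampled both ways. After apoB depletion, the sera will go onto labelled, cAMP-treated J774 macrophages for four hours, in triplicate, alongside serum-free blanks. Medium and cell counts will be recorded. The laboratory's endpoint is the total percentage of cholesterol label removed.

Question 1. What is the usual readout, and what is its weakness?

It is total efflux from cAMP-treated cells, which cannot be read as efflux through ABCA1. With this kind of serum, cAMP contributes two percentage points or less, at most about a fifth of the total. Anyone making a claim about the transporter must run each serum with and without cAMP and report the difference along with both totals.

Question 2. Does that weakness affect this comparison?

No. The endpoint is the total label removed, and the student attributes none of it to a particular transporter. Cholesterol that would leave without cAMP is part of the capacity being compared. Subtracting it would throw away most of the quantity of interest.

Question 3. How should the student proceed?

She should use the planned wells and calculate 100 × medium counts / (medium + cell counts). She should then subtract the blank, average each triplicate, and compare the collection methods by their paired differences in total efflux, with mice as the replicates.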